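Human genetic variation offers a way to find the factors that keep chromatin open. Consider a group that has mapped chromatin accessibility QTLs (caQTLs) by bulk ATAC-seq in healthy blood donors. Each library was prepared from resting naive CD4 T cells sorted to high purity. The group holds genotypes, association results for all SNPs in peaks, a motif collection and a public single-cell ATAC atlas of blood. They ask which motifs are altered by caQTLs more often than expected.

The standard analysis compares all caQTLs with control SNPs from all peaks, and its weakness is dilution. When a sample contains several cell types, a factor active in just one affects few peaks, and unrelated caQTLs and nonfunctional motif matches elsewhere obscure it. One then tests within each cell type's accessible regions, restricting caQTLs and controls alike.

These libraries, however, come from one purified population in a resting state. There is no mixture to separate. Dividing the peaks according to the blood atlas would mainly shrink the counts and add tests, so the pooled analysis is the right choice.

Use tested, non-associated SNPs in peaks as controls. For each motif, subtract the score of the less accessible allele from that of the more accessible allele. Call the motif altered when the absolute difference exceeds a cutoff suited to the scoring scale, such as 2, and check nearby values. Compare caQTLs with controls by Fisher's exact test, correct across motifs and group redundant hits. Binding or perturbation data are still needed to identify the proteins responsible.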